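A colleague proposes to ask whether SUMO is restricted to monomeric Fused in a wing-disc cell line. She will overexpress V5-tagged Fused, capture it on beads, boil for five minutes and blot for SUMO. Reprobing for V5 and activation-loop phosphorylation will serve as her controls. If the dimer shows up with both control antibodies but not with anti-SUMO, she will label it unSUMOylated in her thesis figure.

The plan needs one more experiment, because a SUMOylated Fused dimer gives exactly that pattern. The dimer holds together in SDS and appears to survive a routine boil. In that state its SUMO escapes detection, although the pT158/S159 antibody still binds. Her controls establish that the band is on the membrane, but they cannot establish that its SUMO is exposed.

She should first separate the purified Fused on an SDS gel and remove the dimer region, using the markers as a guide. After electroeluting and concentrating that protein, she should keep it at −18°C in 2× SDS loading buffer for 4 to 8 days. She can then run it again, confirm with V5 that it has become monomeric, and probe for SUMO.

The gel isolation is what makes the answer interpretable. Her bead eluate already contains monomers with detectable SUMO, and they would migrate with anything liberated from the dimer. I recommend approving the plan with this addition and labeling the figure according to the second blot.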